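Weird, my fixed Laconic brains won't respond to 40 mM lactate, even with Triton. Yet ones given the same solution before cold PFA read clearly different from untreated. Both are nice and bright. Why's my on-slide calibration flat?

Your calibration is almost certainly flat because fixation has locked the sensor. Laconic needs to change shape when it binds lactate, and PFA crosslinking probably prevents that movement while leaving the fluorescent proteins bright. Triton lets lactate in but cannot undo crosslinks. Brains treated beforehand responded while alive, and brief cold fixation preserves at least some of that difference. This is also why you can compare resting lactate between genotypes in fixed fly brains.

So calibrate before fixing. Incubate live brains in 0, 1, 2.5, 5, 10, 20 and 40 mM sodium L-lactate, matching pH and osmolarity, for the time that already worked. Use perhaps six to eight brains per concentration, then fix, mount and image them exactly like your experimental samples. Use ice-cold 4% PFA for 30 to 45 minutes, with one duration throughout. Keep the same lactate concentration in the fixative and any rinse before it to limit washout before the sensor locks, and include untreated and 40 mM brains in every batch. Lactate should lower YFP/CFP, since binding reduces FRET.

That curve relates ratio to applied lactate, which won't equal intracellular lactate, because cells keep making and transporting it. Even your zero isn't an empty sensor, and fixation may shrink the response, so report relative changes. For concentrations, you would need live imaging with a depleted minimum and a saturated maximum in the same brain, and that calibration won't transfer to fixed tissue.

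It's also worth running a lactate-insensitive FRET control through the same treatment once, since lactate entry can acidify cells and shift the ratio independently of binding.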